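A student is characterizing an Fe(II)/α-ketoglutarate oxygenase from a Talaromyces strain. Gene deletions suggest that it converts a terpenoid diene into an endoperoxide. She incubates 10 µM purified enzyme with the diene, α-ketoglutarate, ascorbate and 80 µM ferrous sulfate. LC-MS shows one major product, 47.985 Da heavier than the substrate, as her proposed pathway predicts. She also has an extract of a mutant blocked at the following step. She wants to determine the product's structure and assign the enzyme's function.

The assay contains eight times as much iron as enzyme, and the expected product is a peroxide.

**Question 1. Why does the correct mass fail to settle the product's identity?**

The enzyme binds about one iron atom, leaving most of the supplement free. Ascorbate maintains this surplus as Fe(II), which can split an O–O bond and set off a rearrangement. The formula stays the same, so she could solve an isomer's structure and mistakenly credit it to the enzyme. Adding EDTA afterward repairs nothing, and shorter incubation is an untested remedy.

**Question 2. What should she run next?**

Above all, she should omit the iron, using protein purified without chelators so that it keeps its own metal. The reaction contains 50 mM Tris-HCl (pH 7.5), 250 µM diene, 2.5 mM α-ketoglutarate, 4 mM ascorbate and about 10 µM enzyme. A second tube receives 100 µM FeSO₄, a third receives 1 mM EDTA, and a fourth lacks α-ketoglutarate. Bound iron may withstand EDTA, so surviving activity would not prove metal independence. She should sample during 2.5 hours at 30 °C and use an acid-free quench. If the protein alone is inactive, she can load it with iron and desalt it, or add up to roughly one equivalent, letting product identity set the amount.

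**Question 3. How should she choose and verify the product?**

She should overlay chromatograms for each candidate mass, including gains of 31.990 and 47.985 Da, alongside the mutant extract. A replacement peak of equal mass in the supplemented tube is suspect, whereas unchanged products mean supplementation is acceptable. She should scale up whichever condition preserves the mutant's metabolite. Because the evidence blaming free iron is slim, she should see whether Fe(II) and ascorbate isomerize a portion without enzyme. Finally, NMR reveals peroxides only indirectly, so she should seek a 2.016 Da gain on hydrogenolysis over palladium on carbon, allowing that rearrangement or mixtures may obscure it.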